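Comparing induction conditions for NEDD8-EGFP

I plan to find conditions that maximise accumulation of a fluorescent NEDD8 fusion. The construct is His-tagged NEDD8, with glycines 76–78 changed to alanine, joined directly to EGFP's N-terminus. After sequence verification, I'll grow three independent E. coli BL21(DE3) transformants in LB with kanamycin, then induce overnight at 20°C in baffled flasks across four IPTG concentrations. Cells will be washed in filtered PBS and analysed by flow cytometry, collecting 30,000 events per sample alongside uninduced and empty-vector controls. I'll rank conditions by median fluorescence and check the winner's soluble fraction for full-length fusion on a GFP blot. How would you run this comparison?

We want intact fusion, while the cytometer counts any fluorescent EGFP, so the question is where those two could part company. The obvious place is the junction. NEDD8 is normally processed after glycine 76, and cleavage there would release EGFP that glows just as well. Here, though, glycines 76–78 are alanines, which removes the diglycine motif that processing enzymes favour and leaves no neighbouring pair to substitute. E. coli also lacks the eukaryotic NEDD8 pathway, and any bacterial enzyme with similar specificity should be hindered by the same changes. General proteolysis or internal translation starts remain possible, but substantial free EGFP would show on the blot at roughly 27 kDa, well below the fusion at roughly 37 kDa.

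The intact protein could instead end up in inclusion bodies. Misfolded EGFP is mostly dark, so it would rightly earn little credit in our ranking. Some aggregates do fluoresce, but NEDD8 is small, 20°C favours folding, and we are checking the winner's soluble fraction. Protein could also remain dark because its chromophore has not matured, although baffled flasks, overnight expression and washing in aerated PBS should supply ample oxygen and time.

At the wash, we discard anything released by lysed cells. We would lose that material in a real harvest too, so excluding it is reasonable. At the cytometer, strong induction could enlarge cells or leave a nonproducing subpopulation. Both should be apparent in the scatter and fluorescence distributions we already collect, and the median resists a few bright clumps. It reports accumulation in a typical cell rather than yield per litre, which suits the stated aim. The two controls distinguish leaky expression from autofluorescence.

I would run the comparison as planned. I am fairly confident that the risk of ranking free EGFP instead of fusion is low, given the altered junction, and the planned blot tests that where it matters most.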